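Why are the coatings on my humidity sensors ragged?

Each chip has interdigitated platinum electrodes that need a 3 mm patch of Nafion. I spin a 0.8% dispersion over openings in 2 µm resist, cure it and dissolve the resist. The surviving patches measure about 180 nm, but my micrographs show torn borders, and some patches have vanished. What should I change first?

Torn borders can arise when the coating dries as one sheet across resist and openings, so stripping tugs on every patch. Your 180 nm film corresponds to about 60 µm of dispersion at 0.3% solids by volume, which easily drowns a 2 µm step. Change to 15–20 µm resist, such as AZ 4620. Walls that tall should break the surface while the liquid still flows, leaving each patch separate. The explanation is plausible but the evidence is limited, so check for torn and missing patches on a spare chip.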